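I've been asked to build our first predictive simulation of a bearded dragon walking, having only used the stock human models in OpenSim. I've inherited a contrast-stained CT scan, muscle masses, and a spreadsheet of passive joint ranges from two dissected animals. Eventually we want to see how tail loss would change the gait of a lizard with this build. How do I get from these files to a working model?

I'd build a simple torque-driven model in OpenSim, get it walking in Moco, and only then add muscles. Expect several months, and work through Moco's 2D walking example first.

Segment the bones and body outline in 3D Slicer. Calculate segment masses and inertias at about 1,000 kg/m³, allowing for the lungs, and check against body mass, since staining shrinks tissue. Fit spheres or cylinders to the joint surfaces to locate centres and axes, then assemble everything in OpenSim Creator. Start with three rotations at each hip and shoulder, simple distal joints, and three to five segments each for trunk and tail. Sprawling walking needs lateral bending and long-axis limb rotation, so stay in 3D. Use the passive ranges as provisional limits, after confirming the spreadsheet's zero pose and axes. Two dissected animals may not cover every pose a living one uses, so check the ranges against walking kinematics and report results with both measured and widened limits.

Trace muscle paths from the scan and check moment arms throughout those ranges. Use DeGrooteFregly2016 muscles, with maximum force equal to volume divided by fibre length, times about 0.3 N/mm². You're missing fibre lengths, so measure stained fascicles or dissect another animal, falling back on published lizard values. Set tendon slack lengths so fibres are near optimal in mid-stance, and begin with rigid tendons.

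Give each foot two or three smooth contact spheres, rescaling the human contact settings and force bounds for your animal. Solve standing, then track a walking stride from video or published kinematics. Use that as the guess for a periodic prediction at a prescribed speed, minimising squared effort over about 50 mesh intervals. Compare duty factor, footfalls and ground forces with data you didn't track.

For tail loss, remove mass in steps and re-solve. Bearded dragons don't autotomise, so choose the cut deliberately, and test mass loss separately from damage to caudofemoralis longus, the main femoral retractor. Script the build so you can vary uncertain parameters and see whether the effect survives. If muscles prove troublesome, the torque model can still address the mass question.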